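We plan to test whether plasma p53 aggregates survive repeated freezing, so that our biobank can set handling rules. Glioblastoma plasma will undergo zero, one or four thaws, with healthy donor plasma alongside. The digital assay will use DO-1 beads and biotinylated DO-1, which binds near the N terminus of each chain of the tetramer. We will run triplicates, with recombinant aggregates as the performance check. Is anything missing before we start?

Your assay defines an aggregate as something carrying the same site more than once, and the normal protein meets that definition too. Whenever a readout pools two populations, changes in the one you care about can be hidden by the other.

With DO-1 on both sides, healthy plasma reads nearly as high as patient plasma, probably because native p53 dimers and tetramers bridge the antibodies. You cannot assume that they fall apart in plasma. If that background holds steady while thawing destroys aggregates, you will underestimate the loss and may approve damaging handling. Your performance check would look excellent throughout, because this pair responds strongly to recombinant aggregates.

Settle the detector before spending the aliquots. Keep the DO-1 beads, but bring in biotinylated PAb240, which recognises an epitope exposed by unfolding and distinguishes patients from controls far better. Compare the two detectors on at least ten cases and ten identically collected donors, starting at 0.3 µg/mL for ten minutes. Expect less signal from PAb240, and judge by whether the groups separate and the donors sit near the blank. Then run the thaw series with the pair that passes. Keep donor plasma in every condition, since PAb240 can also register monomers that freezing might unfold.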